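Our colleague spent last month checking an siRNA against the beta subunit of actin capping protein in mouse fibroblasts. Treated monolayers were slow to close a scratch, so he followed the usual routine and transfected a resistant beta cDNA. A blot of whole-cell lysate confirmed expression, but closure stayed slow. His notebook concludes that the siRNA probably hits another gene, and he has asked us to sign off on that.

Repeat the rescue with the alpha and beta subunits expressed together before blaming the siRNA. Capping protein is an obligate heterodimer whose subunits stabilize each other. Cells depleted of beta may have little alpha to spare, even though the alpha transcripts were never targeted. The blot does not settle the matter, because whole-cell lysate includes unassembled and aggregated protein.

The repeat should place a non-targeting control beside knockdown cells given empty vector, resistant beta, alpha, or both. Make sure the two constructs are expressed in the same cells. Adjust beta in small steps with alpha present, stopping at the lowest amount that fully restores closure. Since extra capping protein could itself change motility, include alpha and the pair in undepleted cells. Blot the soluble fraction beside the total lysate to see whether alpha stabilizes beta.

If only the pair returns closure toward control, the phenotype is probably specific, and a similar defect after alpha depletion would strengthen that reading. Co-expression is not guaranteed to work here. Should a soluble, properly dosed pair also fail, his explanation becomes more credible.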